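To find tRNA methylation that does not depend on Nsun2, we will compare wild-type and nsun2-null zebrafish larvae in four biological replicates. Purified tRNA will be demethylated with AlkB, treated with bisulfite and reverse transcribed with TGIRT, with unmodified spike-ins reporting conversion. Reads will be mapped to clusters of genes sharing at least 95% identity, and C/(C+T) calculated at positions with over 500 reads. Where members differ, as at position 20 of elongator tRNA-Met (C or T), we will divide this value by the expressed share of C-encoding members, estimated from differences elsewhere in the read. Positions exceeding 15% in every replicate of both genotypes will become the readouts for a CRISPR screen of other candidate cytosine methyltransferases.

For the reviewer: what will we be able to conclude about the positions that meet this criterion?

The assay counts reads that show C after bisulfite treatment. That includes 5-methylcytosine, but also other resistant bases, cytosines protected by folding and errors made during reverse transcription. The screen depends on telling these apart.

General conversion failure should show in the spike-ins, and 500 reads in each of four replicates make sampling noise an unlikely explanation. The correction for mixed clusters is also sound in principle, provided the distinguishing differences survive bisulfite treatment. Members encoding T dilute the signal, and dividing by the C-encoding share restores it.

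However, that correction assumes that T-encoding members never read as C. Position 20 lies in the D loop, where uridines are commonly modified to dihydrouridine or sometimes acp3U. AlkB does not remove these, and they or their chemically damaged products may be miscopied. If only a fifth of the transcripts encode C, a 4% rate of C calls from the remainder would give a corrected value of 16% with no cytosine methylation at all. The C-encoding members pose a separate risk, because C20 of elongator tRNA-Met is a plausible site for 3-methylcytosine, which resists bisulfite. AlkB should remove much of it, but unmodified spike-ins cannot show that removal was complete. Either artefact would be expected to recur in every replicate of both genotypes, so the criterion would select it.

Independence from Nsun2 is also uncertain. The larvae's age and parentage are not given, and null offspring of heterozygous mothers may retain maternal enzyme or methylated tRNA. A site falling from 90% to 20% would still pass.

I am confident that the criterion identifies reproducible C calls that persist in the mutant, and I expect some to be real products of other methyltransferases. It does not establish that any particular position is Nsun2-independent 5-methylcytosine, and position 20 is especially doubtful. I would treat the positions as candidates, and admit them to the screen only after showing that they persist in maternal-zygotic nulls and confirming the base and its position by mass spectrometry of the isolated tRNA.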